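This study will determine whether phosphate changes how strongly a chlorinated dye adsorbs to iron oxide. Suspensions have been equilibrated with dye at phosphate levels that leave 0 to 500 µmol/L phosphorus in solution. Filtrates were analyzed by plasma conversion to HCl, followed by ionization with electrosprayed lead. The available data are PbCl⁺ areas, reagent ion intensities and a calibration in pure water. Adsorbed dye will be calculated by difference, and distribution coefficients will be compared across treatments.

Dissolved concentrations will be corrected with phosphate-matched dye standards before any coefficient is calculated. For each treatment, we will determine S, the blank-subtracted response of the matched standard divided by that of an equally concentrated clean standard. The dissolved concentration C will be the apparent concentration divided by S. The coefficient will be (C₀ − C)V/(mC), for initial concentration C₀, volume V and oxide mass m.

We will not normalize to reagent ions. Lead is selective for chloride, as its aqueous formation constants suggest, and the PbH₂PO₄⁺ formed from phosphate probably continues to ionize HCl. Reagent depletion consequently runs at around triple the chlorine suppression. Normalization could inflate C by roughly a third at the highest phosphate level, making phosphate appear to displace dye even if it does not.

Because this expectation rests on simple model solutions, we will spike filtrates from every treatment. A change in adsorption will be reported only where corrected recoveries are consistent with complete recovery and the change exceeds the uncertainty, including that in S.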